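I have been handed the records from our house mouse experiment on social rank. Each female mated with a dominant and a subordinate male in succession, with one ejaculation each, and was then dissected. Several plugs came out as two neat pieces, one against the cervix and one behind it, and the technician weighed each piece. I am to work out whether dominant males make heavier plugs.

I should compare the males using separate single matings, each after at least a week's rest, and enter both males' plug masses as missing for the split plugs.

It would be easy to give the cervical piece to whoever mated first, but a plug can part neatly somewhere other than the boundary between ejaculates. In bank voles, the cervical piece can contain material from both males, leaving only part of the second male's plug at the rear. If that happened here, I would credit the first male with exactly what I took from the second. The balance cannot tell me that amount, or how much of the first plug was dislodged. The evidence is thin and gives no mixing rate for mice, so I would need isotope-labelled males to check.

I will keep each piece's position and mass, plus the total, and report how many cases I drop from the rank comparison. They can still count towards retention, marked unconfirmed. If remating every male is impractical, seminal vesicle mass will serve, once I have checked that it predicts single-male plug mass in our colony.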